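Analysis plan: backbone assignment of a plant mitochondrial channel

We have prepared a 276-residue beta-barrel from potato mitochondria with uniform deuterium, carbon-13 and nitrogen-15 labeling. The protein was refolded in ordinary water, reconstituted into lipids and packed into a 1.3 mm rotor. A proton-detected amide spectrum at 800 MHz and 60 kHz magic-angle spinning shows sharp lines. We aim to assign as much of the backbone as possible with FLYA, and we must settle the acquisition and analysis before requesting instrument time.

Each peak in the standard assignment spectra arises from magnetization transfer between a carbon and a nearby amide. Carbon shifts are grouped only through that amide. With 276 residues, overlapping amides are likely to confuse the groups, and similar carbon shifts will suggest several neighbors. Automation may assign only about a quarter of the chain despite sharp lines. We will therefore book one complete additional pair of linking spectra from the outset, which may roughly double coverage.

1. We will record (H)CANH first, then use short trials to estimate the sensitivity and duration of the longer experiments.

2. We will complete the standard set with (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

3. If sensitivity permits, we will record 4D (H)COCANH and (H)(CO)CACONH, with nonuniform sampling if needed. These tie each amide to its own CO/CA pair and the preceding pair, so links rest on two shifts known to belong together.

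4. Otherwise, we will record 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which connect each amide to the preceding and following nitrogens.

5. We will define the experiments in the FLYA library and perform ten runs with a population of 50 and 15,000 iterations. Tolerances will be 0.07 ppm for protons and 0.4 ppm for heteronuclei.

6. We will accept shifts agreeing in at least 80% of runs, counting only stretches of two or more residues with at least two assigned backbone atoms each.

7. We will rerun with subsets of the peak lists and move to manual extension once coverage levels off, since further spectra will probably add little. Every automated stretch will be checked against the spectra, preferably the 4D pair.

The expected gain rests on limited evidence and concerns algorithmic confidence, so these checks are essential. Neither pair is known to be more efficient, and neither restores signals lost to motion or incomplete back-exchange.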